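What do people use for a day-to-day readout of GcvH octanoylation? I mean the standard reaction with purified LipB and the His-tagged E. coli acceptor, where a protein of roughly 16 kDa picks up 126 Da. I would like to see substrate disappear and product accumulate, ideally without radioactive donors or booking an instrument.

A regular 12% SDS gel shows both. Quench your aliquots in SDS sample buffer and watch the upper GcvH band give way to a faster one underneath, which is the octanoylated protein.

You would never predict that from the added mass, but size is a bad guide to how small acidic proteins travel in SDS. Native PAGE may seem the natural choice, yet at 12% it separates this pair less clearly. Run apo protein alone and mixed with endpoint product to confirm the assignment and separation. The readout is qualitative unless you calibrate it.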